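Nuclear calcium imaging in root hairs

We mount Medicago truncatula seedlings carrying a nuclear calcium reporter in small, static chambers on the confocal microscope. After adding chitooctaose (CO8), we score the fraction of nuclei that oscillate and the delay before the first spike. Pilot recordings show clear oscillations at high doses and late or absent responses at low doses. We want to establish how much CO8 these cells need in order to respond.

A silent nucleus may simply have lost its stimulus. Root chitinases can destroy about half the CO8 in 10 minutes, and pieces shorter than four residues cause no oscillations. Protect the CO8 throughout imaging.

1. Let mounted roots settle, keeping root size and chamber volume consistent, since both affect breakdown.
2. Bathe them for 30 minutes in 1 mM acetazolamide, a chitinase inhibitor. Rinsing is unreliable because roots retain and secrete enzymes. Confirm that the inhibitor dissolves, aim for 0.1% DMSO, and prepare control chambers with matching solvent and pH.
3. **Add CO8 in medium that also contains 1 mM acetazolamide.** This matters most, because cleavage happens during exposure. Expect oscillations to start sooner and at lower doses. Controls receive CO8 with solvent.
4. Image immediately, using the same duration for every chamber so that late responders have an equal chance of being counted.
5. Cover roughly 0.1 nM to 10 µM in both conditions, extending the range until both plateaus appear. Subtract each condition's CO8-free background. The inhibitor alone should cause no spiking.
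6. Fit responding fraction = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes steepness. Allow separate maxima and report both EC50 values. The protected value should lie closer to cellular sensitivity, but remains apparent because some cleavage continues.
7. Verify protection by sampling both baths over time for MALDI-TOF mass spectrometry in 2,5-dihydroxybenzoic acid. Examine the stock for shorter oligomers too.
8. Test the inhibitor on a non-chitin response, such as the flg22 oxidative burst, because it also inhibits carbonic anhydrases. Include a tissue-free peroxide control if that test uses luminescence. Changes suggest side effects.

Leave the inhibitor out if measured loss is negligible or your question concerns the natural response, breakdown included.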